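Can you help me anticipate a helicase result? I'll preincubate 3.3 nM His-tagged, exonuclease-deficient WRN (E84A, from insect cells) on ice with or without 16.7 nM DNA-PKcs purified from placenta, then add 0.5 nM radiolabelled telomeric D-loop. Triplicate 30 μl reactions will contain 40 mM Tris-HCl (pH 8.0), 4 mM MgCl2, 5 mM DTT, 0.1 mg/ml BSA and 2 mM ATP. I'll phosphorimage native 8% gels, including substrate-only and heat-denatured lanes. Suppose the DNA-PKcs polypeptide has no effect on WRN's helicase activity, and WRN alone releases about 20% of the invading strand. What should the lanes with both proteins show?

I'm following about 15 fmol of labelled D-loop, which meets roughly 100 fmol of WRN and 500 fmol of DNA-PKcs. The label can stay in the substrate, be released, become protein-bound or be degraded.

Binding is my first thought, since DNA-PKcs can bind DNA in this low-salt buffer. Complexes surviving onto the gel could hold label near the wells and distort the released fraction. An ordinary SDS/EDTA stop, with proteinase K if needed, removes that problem.

Next I wonder what accompanies a placental preparation. E84A disables WRN's own exonuclease but would not prevent a contaminating nuclease or helicase from acting, and a few percent of Ku would roughly match the substrate concentration. However, Ku's best-established effect on WRN is to stimulate the exonuclease, which is inactive here. Other contaminants would have to process a sizeable share of the substrate, which I wouldn't assume of well-purified protein. A lane with DNA-PKcs alone would check that cheaply.

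I therefore expect the lanes with both proteins to show about 20% release, matching WRN alone within replicate scatter. The product should run with the heat-denatured strand, with about 80% remaining as D-loop and total counts conserved. I'd match the storage buffer across reactions and subtract the substrate-only background.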